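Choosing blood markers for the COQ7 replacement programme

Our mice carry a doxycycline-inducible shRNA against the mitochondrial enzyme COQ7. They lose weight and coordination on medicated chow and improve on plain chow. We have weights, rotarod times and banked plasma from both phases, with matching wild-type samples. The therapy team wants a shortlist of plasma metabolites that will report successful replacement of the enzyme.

1. **Restore COQ7 while doxycycline continues.** Randomize impaired mice, balanced for performance, to AAV carrying shRNA-resistant cDNA or to empty vector. Doxycycline inhibits mitochondrial translation and may selectively harm deficient mice, so markers from the banked plasma could merely report drug removal. Wild-type controls and a genotype × withdrawal test cannot exclude this.
2. **Use a dose piloted to give near-normal expression.** Excess protein, especially in the heart, could add injury markers.
3. **Include comparison groups.** A withdrawal arm shows drug relief and protein return combined. Uninduced mice and healthy mice given drug or vector reveal baselines and toxicity.
4. **Follow function and plasma for about twelve weeks.** Measure neural, cardiac and muscle COQ7 at baseline, early and late, with a downstream marker and neuron counts. Poor delivery, overexpression or neuron loss can mask rescue.
5. **Shortlist metabolites that follow vector rescue.** Those responding only to withdrawal may be reporting the drug.
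6. **Check the premise.** Evidence for selective harm is thin and varies between labs, so test doxycycline in mice made COQ7-deficient another way.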